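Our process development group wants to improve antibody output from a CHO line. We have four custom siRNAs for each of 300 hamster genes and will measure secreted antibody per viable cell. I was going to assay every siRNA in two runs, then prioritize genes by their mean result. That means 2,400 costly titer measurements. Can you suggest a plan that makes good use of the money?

Each titer reflects the intended knockdown plus whatever else that sequence silences, and repeating it reproduces both. Blending a gene's four siRNAs can yield priorities as reproducible as averaging separate wells, with a quarter of the assays. Use equal shares at the total dose of one siRNA, run independent duplicates, and put leftover money into new sequences against promising genes.

This has not held everywhere, so first compare blends and singles on some genes, replicating equally. Prefer blends unless singles match averaged, independent siRNAs from another vendor clearly better.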